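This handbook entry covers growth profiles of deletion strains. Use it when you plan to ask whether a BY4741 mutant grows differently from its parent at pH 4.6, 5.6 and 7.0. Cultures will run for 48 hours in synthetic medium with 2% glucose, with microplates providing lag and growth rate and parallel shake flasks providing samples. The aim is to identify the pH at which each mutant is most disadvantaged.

1. Supply nitrogen as 2.5 g/L ammonium sulfate and 2.5 g/L urea. Ordinary ammonium medium ends up near pH 3.5, erasing your comparison, while unbuffered urea alone gives a long lag. Together they hold pH better than either does at equal buffer strength.
2. Add 20 g/L glucose, the drop-out supplement and 1.7 g/L yeast nitrogen base. Choose the base without amino acids or ammonium sulfate, so that the nitrogen proportions stay correct.
3. Add Na₂HPO₄ and citric acid at 9.4 and 5.3 mM for pH 4.6, 11.6 and 4.2 mM for pH 5.6, or 16.5 and 1.8 mM for pH 7.0. These dilute amounts leave growth normal.
4. Keep that strength throughout the series. Fivefold buffer is harmless at the two acidic targets, but at pH 7 even about 35 mM delays the parent considerably.
5. Fine-tune with either buffer stock, then filter. Autoclaving would degrade urea.
6. Measure flask pH at harvest. Expect losses of one or two tenths in acid and up to half a unit at neutrality, and report each mutant's growth with both starting and final values.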